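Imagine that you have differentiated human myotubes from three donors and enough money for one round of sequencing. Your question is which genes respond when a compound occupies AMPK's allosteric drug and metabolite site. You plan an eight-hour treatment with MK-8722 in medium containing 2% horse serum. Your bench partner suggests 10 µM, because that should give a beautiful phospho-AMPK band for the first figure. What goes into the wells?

AMPK substrates become phosphorylated whether the kinase is responding to a bound drug or to a shortage of energy, and MK-8722 can supply both signals. Around 1 µM or below, expect signalling without detectable respiratory harm. By a few micromolar, AMP sensing can account for roughly half of the Thr172 signal. By ten, respiration itself can fall. Your partner's beautiful band may bring a stress response into your gene list, and knocking out AMPK won't sort it out, because both signals need the kinase.

So spend your effort on the dose. Set up a series from 0.1 to 10 µM in these myotubes, with this serum, for the full eight hours. Include vehicle, and include phenformin so you can see what energy stress looks like. Probe for phosphorylated ACC, raptor and Thr172. Now write this down: sequence at the lowest dose where the substrates respond strongly and Thr172 stays near its resting level.

Could you use a purified-enzyme EC50 instead? No, those can vary a hundredfold or more between assays. If a pilot is impossible, choose 1 µM. Make 1 mM in DMSO from your 10 mM stock and add one microlitre per millilitre of medium, giving 0.1% solvent. Resist multiplying by ten for serum binding you haven't measured.

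Then verify your choice. A darker Thr172 band only suggests stress, since bound drug also slows dephosphorylation. You can compare cells carrying normal γ1 with cells carrying R299G, which cannot sense AMP. Direct effects should remain, and AMP-driven effects should diminish. Or you can measure oxygen uptake or adenylate energy charge, which is (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Be aware that active AMPK defends ATP, and that living cells can have struggling mitochondria.

Treat my thresholds as provisional. They describe short-term signalling and respiration, and eight hours in serum may move them.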